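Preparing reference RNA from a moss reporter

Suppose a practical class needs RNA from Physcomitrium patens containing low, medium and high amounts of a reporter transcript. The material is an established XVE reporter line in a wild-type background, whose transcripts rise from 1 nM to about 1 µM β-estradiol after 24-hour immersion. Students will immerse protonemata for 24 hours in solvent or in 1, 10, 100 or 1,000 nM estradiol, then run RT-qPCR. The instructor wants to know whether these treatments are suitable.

A dose series should cover the range over which the line responds. Tenfold steps from 1 nM can fail to do this when an inducible gene is used to restore development to a knockout. Under continuous induction, ROP2 takes moss lacking all ROP GTPases from partial polarity to nearly normal growth between 0.02 and 0.9 nM. Graded rescue with a new gene, locus or schedule therefore starts with sub-nanomolar doses and a 1 µM plate.

Here, however, the response is already known to extend from 1 nM to about 1 µM, in this line and with this exposure. The proposed series spans that range, so the ordinary procedure applies.

1. Prepare estradiol stocks of 1 µM, 10 µM, 100 µM and 1 mM in DMSO. Dilute each 1:1,000 into liquid medium, and give the control the same 0.1% DMSO.
2. Divide protonemata of the same age among the five treatments, using at least three independent cultures.
3. Immerse the tissue for 24 hours under the same light and temperature. Stagger the starts if harvesting will be slow.
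4. Blot and freeze the tissue, extract RNA, and remove genomic DNA.
5. Reverse-transcribe equal amounts of RNA. Amplify the reporter and a stable reference gene, with controls lacking template or reverse transcriptase.
6. Subtract the reference Ct from the reporter Ct to obtain ΔCt. Subtract the mean ΔCt of the 1 nM samples to obtain ΔΔCt. With both primer pairs close to 100% efficiency, relative abundance is 2^(−ΔΔCt).
7. Plot abundance against the logarithm of dose, showing the solvent control separately, and choose three well-separated levels.

The instructor should keep the tenfold series as planned and use the 1,000 nM treatment for the high reference.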